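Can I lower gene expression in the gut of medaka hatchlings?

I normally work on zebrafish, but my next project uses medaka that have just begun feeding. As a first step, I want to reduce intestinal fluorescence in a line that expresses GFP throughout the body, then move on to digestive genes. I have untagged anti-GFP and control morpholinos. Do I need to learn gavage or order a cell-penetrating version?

Try putting the oligo you already own in the water. In 6 dpf zebrafish, ordinary morpholino given this way partially knocks down gut genes and dims intestinal GFP, with no gavage or carrier. Poor membrane permeability is therefore no reason to dismiss it. That knowledge comes from zebrafish, so check it in medaka before relying on it.

Borrow the zebrafish conditions as your starting point. Soak sibling hatchlings for 48 hours in 20 µM anti-GFP or control oligo, which allows time for some existing GFP to decay. Keep both untagged, because fluorescein would overlap with your signal. Compare intestinal fluorescence blind, looking at the mid intestine first. Dimming relative to the control shows that active oligo is getting in.

You might wonder why it gets in at all. The likely route in zebrafish is pinocytosis, since tagged oligo appears in a segment whose enterocytes engulf gut contents. That is an inference, and your choice doesn't depend on it. If the medaka guts dim, go on to try soaking with your digestive targets.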